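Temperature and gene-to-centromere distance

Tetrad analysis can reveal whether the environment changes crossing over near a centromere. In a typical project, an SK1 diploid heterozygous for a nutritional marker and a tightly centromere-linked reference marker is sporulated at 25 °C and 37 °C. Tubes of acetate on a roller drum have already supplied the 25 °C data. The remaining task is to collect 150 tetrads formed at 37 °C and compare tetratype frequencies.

Use solid medium for the hot condition, and repeat the control on it. How much heat sporulation tolerates depends on the procedure: at 37 °C, SK1 forms few asci in liquid but sporulates well on plates, so a milder treatment is usually unnecessary. Concentrate an overnight 5 mL YPD culture into 450 µL sterile water. Spread 150 µL onto sporulation agar (1% potassium acetate, 0.1% yeast extract, 0.05% glucose, 2% agar) and harvest after ten days. Support comes from few strains, so verify the yield of four-spored asci against a parallel tube.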